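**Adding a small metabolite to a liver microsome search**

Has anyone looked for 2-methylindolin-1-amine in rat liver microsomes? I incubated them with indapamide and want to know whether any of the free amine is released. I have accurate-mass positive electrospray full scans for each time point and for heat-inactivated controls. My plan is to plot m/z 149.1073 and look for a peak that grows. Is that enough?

Electrospray records the ions that survive solution and source chemistry, and this easily oxidised amine can arrive mostly two hydrogens short. Your plot could therefore look empty despite real release. Search first for [M+H−2H]⁺ at 147.0917 ±0.003, with 149.1073 as a faint companion.

A peak there could also be protonated 2-methylindol-1-amine, which has an identical formula, so compare retention times with standards of both compounds. Support for favouring the lower ion is thin. Spike fresh amine into quenched microsomes and let reproducible signal-to-noise decide which trace you use.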